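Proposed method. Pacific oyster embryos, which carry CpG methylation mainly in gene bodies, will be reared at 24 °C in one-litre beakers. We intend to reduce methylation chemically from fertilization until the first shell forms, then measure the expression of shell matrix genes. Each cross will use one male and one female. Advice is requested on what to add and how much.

Comments. Any recipe we copy from another animal assumes that a drug behaves alike in both. Yet a compound can keep its toxicity and lose its intended effect on changing species. Were that to happen here, stunted larvae might express shell genes weakly, and we would wrongly infer regulation by methylation.

This is only a suspicion for oysters, but cytidine analogs are erratic in other invertebrate embryos. In the annelid Owenia, decitabine and 5-azacytidine ruin development, while zebularine achieves a loss of about 4%. All three poison Nematostella embryos, which tolerate GSK-3484862 and lose most of their methylation with it. The differences are unexplained, so the choice has to be settled in our own animals.

1. Divide at least three crosses among GSK-3484862 at around 5 µM, zebularine at 10, 25, 50 and 100 µM, and matched solvents.
2. Record cleavage, gastrulation, survival and larval form.
3. Determine methylation by shallow enzymatic methyl sequencing, including conversion controls.
4. Select the lowest dose that gives a consistent loss in properly patterned larvae, and provide enough crosses to detect that loss, even if it is slight.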